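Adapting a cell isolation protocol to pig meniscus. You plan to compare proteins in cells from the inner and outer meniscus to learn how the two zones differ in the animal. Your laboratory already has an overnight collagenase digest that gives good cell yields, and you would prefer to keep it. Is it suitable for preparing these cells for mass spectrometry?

Test your digest on split samples before committing to it. Good yield does not show that cells are unchanged. Living chondrocytes from osteoarthritic human knees shift their protein expression during overnight digestion, with HMOX1 about a hundredfold above that of cells fixed beforehand. Neither that effect nor the benefit of early fixation is established for pig meniscus.

Divide tissue from each zone of three or four pigs. Fix one half in 0.1% paraformaldehyde for 2 hours at 4°C, wash in PBS, and digest. Digest the other half alive and fix it afterward. Immunoblot the same number of cells from each for your targets and HMOX1.

- If targets consistently differ by over 1.5-fold, switch to fixing first and validate them in undigested meniscus, since either preparation could be skewed.
- If both targets and HMOX1 agree, fixation may have failed, so compare with undigested tissue.
- If targets agree and HMOX1 is far lower with early fixation, a change common to both halves is not excluded, but keep your digest for those targets.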